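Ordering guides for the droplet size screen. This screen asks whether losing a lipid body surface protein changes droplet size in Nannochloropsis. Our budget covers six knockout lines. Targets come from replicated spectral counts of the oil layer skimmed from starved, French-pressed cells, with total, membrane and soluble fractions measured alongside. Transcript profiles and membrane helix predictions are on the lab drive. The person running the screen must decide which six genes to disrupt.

The screen depends on choosing real residents. In crude oil layers, these can be abundant yet unenriched, so an enrichment filter could discard them.

1. Confirm intact stained droplets and an abundant known coat protein. Its ratio may be near one in usable material, so base neither rejection nor thresholds on it.
2. Require two peptides and presence in all droplet replicates, for reliability.
3. Calculate count divided by length, scale each sample to sum to one, and average replicates, making proteins comparable.
4. Accept the most abundant tenth outright. To broaden the pool, also accept exclusive detection, enrichment above tenfold over any control, induction above fivefold or lipid-related homology.
5. Remove obvious contaminants and work downward by abundance, breaking near ties by enrichment over all controls. Retain a few abundant, unenriched proteins. Neither induction nor predicted helices should overrule abundance, because residents need neither.
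6. Check tagged leaders against a neutral lipid stain before ordering guides. This ranking has limited support and most candidates may fail, so spend the knockout budget on confirmed residents first.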